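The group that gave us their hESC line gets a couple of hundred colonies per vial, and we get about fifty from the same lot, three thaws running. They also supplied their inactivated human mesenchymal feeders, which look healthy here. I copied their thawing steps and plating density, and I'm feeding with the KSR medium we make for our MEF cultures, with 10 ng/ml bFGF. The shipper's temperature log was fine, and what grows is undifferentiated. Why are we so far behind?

My best bet is the bFGF in your medium, the part you haven't copied. It's needed on MEFs, but human mesenchymal feeders make their own, and adding more can reduce attachment and survival after thawing.

Ask for their exact recipe, including bFGF concentration and any ROCK inhibitor, plus a bottle of their medium. Lines vary, so split one thaw between theirs, yours, and yours without bFGF throughout recovery, each with and without 10 µM Y-27632 for the first day. If omitting bFGF gives more undifferentiated colonies, leave it out on these feeders. If only theirs wins, adopt it and check your KSR lot. If the inhibitor closes the gap, the problem is early survival.

If all six stay low, confirm when and how they count colonies, then watch them thaw for differences in handling, such as extra pipetting. Meanwhile, fifty undifferentiated colonies is plenty to expand and bank.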